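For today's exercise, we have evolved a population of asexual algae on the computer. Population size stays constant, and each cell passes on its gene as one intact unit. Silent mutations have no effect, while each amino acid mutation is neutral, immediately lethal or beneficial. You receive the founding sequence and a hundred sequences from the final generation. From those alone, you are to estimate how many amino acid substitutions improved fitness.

Use the ordinary window of 15–75% derived frequency. Count the non-synonymous and synonymous polymorphisms inside it, and call them PA and PS. Count the corresponding fixed differences from the founder, kA and kS. Your estimate is a = kA − kS × PA/(PS + 1).

Now, the word "asexual" may have made you hesitate. When a genome cannot recombine and weakly deleterious mutations are common, a sweep takes some of them all the way to fixation. Mid-frequency variants miss that loosening of constraint, so the passengers get credited as adaptations. In such a population, you would keep the unfixed variants above 75% to reduce the overestimate.

But look at which mutations our algae can have. The only harmful ones kill immediately, and a dead cell cannot found a sweep. There is no mildly harmful class to carry along. Widening the window would therefore correct nothing, and it could bring in beneficial mutations that linger at high frequency while competing, pulling your estimate down. Go ahead with 15–75%, and show your four counts beside the answer.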